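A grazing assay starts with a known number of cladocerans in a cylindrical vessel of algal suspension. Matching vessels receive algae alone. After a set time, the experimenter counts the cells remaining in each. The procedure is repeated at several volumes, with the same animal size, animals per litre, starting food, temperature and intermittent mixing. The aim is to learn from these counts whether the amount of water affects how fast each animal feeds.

Suppose N animals each clear F millilitres per hour from volume V, while algae grow at rate k. After time t, controls reach Cc = C0 × exp(kt) and grazed vessels reach Cg = C0 × exp(kt − NFt/V). Dividing gives F = V × ln(Cc/Cg)/(Nt).

Algal growth cancels, but anything that changes the animals' behaviour remains in F. At equal volume, animals in deeper, narrower water rest more, swim more slowly and clear less, probably because climbing against gravity reduces food encounters. This happens even with unchanged oxygen and controls. F therefore depends on r = h/D, water depth divided by internal diameter.

Since V = πD²h/4, adding volume by deepening raises r and lowers clearance, whereas widening lowers r and generally raises clearance. Either confounds volume with shape.

Substituting h = rD gives V = πrD³/4. Fix r, then choose D = (4V/(πr))^(1/3) and h = rD, in millilitres and centimetres.

This scaling is an untested inference, and absolute depth still changes. Check it by crossing volumes with two ratios and testing their interaction.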